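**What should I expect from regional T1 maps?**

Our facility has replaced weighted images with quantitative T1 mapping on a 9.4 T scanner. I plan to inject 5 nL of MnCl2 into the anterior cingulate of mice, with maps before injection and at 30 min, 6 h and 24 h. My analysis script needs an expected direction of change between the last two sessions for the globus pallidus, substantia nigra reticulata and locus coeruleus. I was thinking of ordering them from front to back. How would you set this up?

Set the directions by how each region is supplied. T1 mapping changes the readout, but the manganese moves just as before, and front-to-back ordering can give you the wrong sign.

First, estimate arrival by dividing path length by about 5 mm/h, a speed borrowed from optic nerve. An 8 mm route takes under two hours. Both delayed maps therefore reflect supply minus clearance, during a period when the injection site is running out.

Next, enter a decline in manganese for the locus coeruleus. A direct target can load early and then fade, even if it is remote and sparsely innervated. Enter increases for the pallidus and nigra, which lie downstream of the heavily loaded striatum and may keep receiving manganese from it. Merely having an indirect connection would not justify that prediction.

Then test the predictions as follows.

1. Locate the injection core on the 30 min source images, where it should look dark. A shift of about a millimeter can change the targets.

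2. Align the maps and draw bilateral regions about 0.3 mm wide, if your resolution allows.

3. Convert to R1 = 1/T1, which rises approximately linearly with manganese concentration. A fading region will have a falling R1 and a lengthening T1.

4. Calculate ΔR1(t) = R1(t) − R1(30 min) for each region to discount early diffusion.

5. Compare 6 h with 24 h using a mixed model with animal as a random effect. Keep this separate from any count of significant voxels, which can stay level while the mean falls.

6. Verify that the injection site has returned toward its preinjection value, and examine the fourth ventricle and adjacent tissue for spillover near the locus coeruleus.

These directions come from limited work in male mice, and the relay explanation is unproven. Two delayed maps cannot reveal the true peak or the number of synapses crossed. If you raise the dose or infuse continuously, run a pilot time series first.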